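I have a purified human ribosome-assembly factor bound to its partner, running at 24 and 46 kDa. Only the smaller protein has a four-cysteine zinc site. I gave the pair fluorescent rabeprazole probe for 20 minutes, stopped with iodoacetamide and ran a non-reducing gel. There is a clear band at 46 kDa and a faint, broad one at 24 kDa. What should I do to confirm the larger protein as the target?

Hold off on that assignment. The small protein may react first and then hand its disulfide-linked label to thiols on the large one, well before your iodoacetamide arrives. Repeat with N-ethylmaleimide (NEM) present throughout. It blocks free thiols but leaves most zinc-bound cysteines able to react with probe.

Prepare 0.2 mg/mL complex in 50 mM Tris, 150 mM NaCl, pH 7.5, with no reductant or chelator. Combine 10 µL with 10 µL of fresh 40 mM NEM for 10 minutes at room temperature. Add 10 µL of 3 µM probe directly, wait just 2.5 minutes, and add non-reducing sample buffer.

If the 24 kDa band sharpens while the 46 kDa band fades, transfer is the likely explanation. Confirm with the inactive thioether probe and several single-ligand mutants, as one ligand may be dispensable.

Experience with this approach is limited, so also try 0, 1, 10 and 50 mM NEM and adopt the lowest effective dose. NEM can destroy some zinc sites, which rules out occupancy estimates here and makes pretreatment unsuitable for fragile sites.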